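One diffusion MRI scan can yield two axon radii, one from the signal's average over directions and one from its variance. Each repeats well on rescanning, yet they can differ systematically, possibly because the model leaves out glial cells.

Likewise, the facial weight that women find most attractive in men holds across groups of raters, but rises when 3D models replace photographs. Nobody knows why. The cases share a pattern: consistency under one procedure hides dependence on that procedure.

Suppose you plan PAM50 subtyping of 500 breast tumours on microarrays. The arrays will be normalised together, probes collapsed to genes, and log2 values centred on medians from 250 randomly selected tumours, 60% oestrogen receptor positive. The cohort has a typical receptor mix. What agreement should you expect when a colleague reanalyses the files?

One selection underlies all your calls, so internal checks cannot register its influence. Like the radius formula or face format, it changes only when someone does the job afresh, and your colleague's differing labels could be mistaken for an error.

Here the cause is known: many tumours almost tie between centroids. Large, receptor-matched references leave about 5% of RNA-seq calls differing, reducible to about 1%. On thinner evidence, expect roughly a tenth on arrays, reducible to a few percent, as follows.

1. Make preliminary calls with the median reference.
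2. Compute gene means within each subtype, using every tumour.
3. Average these equally, omitting Normal-like if scarce.
4. Subtract that average from the original log2 values and reclassify.
5. Repeat from ten random subsets and measure pairwise agreement.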